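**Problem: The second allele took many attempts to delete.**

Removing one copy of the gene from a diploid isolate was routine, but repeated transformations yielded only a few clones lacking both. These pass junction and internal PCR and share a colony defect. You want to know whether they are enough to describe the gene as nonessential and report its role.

**Possible cause:** You may have recovered only cells in which loss of heterozygosity (LOH) made the deletion survivable. This can span most of a chromosome, recur independently and produce its own phenotype. Collecting more PCR-positive clones cannot exclude it. Scarcity is only a hint, and readily obtained nulls can carry LOH too.

**Check:** Obtain whole-genome reads for each null, its immediate parent, the single-allele strains and other edits from the same protocol. Select sites where the parent has two alleles, then graph alternate/total reads by chromosome. Look for blocks at 0 or 1 instead of 0.5, including tiny ones flanking the target. Count copies using 2 × window depth / median nuclear depth in approximately 500-base windows, bearing in mind that LOH can leave depth normal. Blocks unique to nulls that retain the same haplotype favor selection. Blocks just as common in controls implicate the protocol.

**Action:** Call the gene dispensable in your conditions only if nulls preserve heterozygosity without other suspect changes. If all have large blocks, claim viability solely in that background. Test function against each clone's add-back. Test essentiality by repressing a covering copy in confirmed heterozygous cells and sequencing whatever grows.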